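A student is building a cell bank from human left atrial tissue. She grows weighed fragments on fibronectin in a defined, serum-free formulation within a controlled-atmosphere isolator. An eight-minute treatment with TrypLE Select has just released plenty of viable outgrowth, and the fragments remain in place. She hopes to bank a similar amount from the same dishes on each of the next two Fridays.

Question 1. Why might simply refeeding disappoint her?

The enzyme probably strips fibronectin, which her medium may not replace. Emerging cells then cannot spread, so later harvests can collapse despite productive tissue.

Question 2. What should follow each collection while she keeps the explants?

She should rinse, apply 10 µg/mL fibronectin in saline for 30 minutes, and then refeed. Alternatively, she can add 10 µg/mL fibronectin to the fresh medium.

Question 3. Does this guarantee equal batches?

No. Evidence is sparse and setups differ, so she should compare repeat yields with and without recoating.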